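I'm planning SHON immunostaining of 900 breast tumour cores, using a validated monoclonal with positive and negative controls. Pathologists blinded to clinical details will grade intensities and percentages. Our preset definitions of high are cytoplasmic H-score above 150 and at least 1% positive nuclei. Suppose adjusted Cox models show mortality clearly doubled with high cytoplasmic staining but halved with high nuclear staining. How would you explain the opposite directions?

Let's imagine the opposite directions proved wrong despite good controls. Those controls check the staining, so we would look at the step they can't see, where someone turns colour into a category. An H-score near 150, or nuclear positivity near 1%, could fall either way depending on the scorer or session. But our pathologists are blinded, so those errors should be unrelated to survival and would generally pull hazard ratios towards one. To manufacture both a doubling and a halving across 900 cores, they would have to track prognosis strongly, which is unlikely.

Could heavy cytoplasmic staining obscure positive nuclei, making nuclear positivity merely a sign of low cytoplasmic staining? We would need the two categories to be nearly mirror images for that to produce an equally strong inverse effect. With only 1% of nuclei needed for a positive call, such extensive masking seems unlikely. Cross-tabulating the scores and entering both in one Cox model would reveal that overlap.

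Our likeliest explanation is therefore that SHON's prognostic meaning depends on its location. The scores measure different pools of protein, so we have no reason to expect them to agree. Nuclear SHON might mark an intact transcriptional programme in less aggressive or more treatment-responsive tumours, while cytoplasmic accumulation might reflect disturbed trafficking or growth-promoting signalling. We can report opposite, compartment-specific associations with mortality, offering those mechanisms as hypotheses, since staining alone doesn't show that moving SHON changes survival.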